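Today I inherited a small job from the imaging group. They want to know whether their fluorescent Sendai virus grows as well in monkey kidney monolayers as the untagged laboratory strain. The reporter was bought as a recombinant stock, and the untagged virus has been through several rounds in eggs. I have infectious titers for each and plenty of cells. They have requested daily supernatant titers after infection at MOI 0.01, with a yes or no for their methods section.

A quick answer could declare the tag harmless merely because the comparator was handicapped. The egg-passaged stock may contain defective interfering particles that its titer does not reveal, and 0.01 may not dilute them enough. I will infect triplicates with each virus at 0.001, 0.01 and 0.1, committing to 0.001 as my main readout. If the untagged virus loses ground only as the dose rises, I will provisionally blame that preparation. Since 0.001 is only a lightly tested starting point, I will check that reading against a separately prepared stock.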